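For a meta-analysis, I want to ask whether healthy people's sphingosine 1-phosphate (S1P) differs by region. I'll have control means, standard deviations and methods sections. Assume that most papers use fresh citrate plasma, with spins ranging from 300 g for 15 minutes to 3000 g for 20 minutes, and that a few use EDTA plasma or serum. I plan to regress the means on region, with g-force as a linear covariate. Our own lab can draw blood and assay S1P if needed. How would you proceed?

Each control mean reflects both the donors and the way their blood was separated. A gentle spin leaves platelets in the plasma and gives much higher S1P. In fresh, healthy citrate samples, readings are lowest after 1000–2000 g for 10 minutes, provided most platelets are gone, and climb slightly after 2000 g or more for 20 minutes. A straight line in g-force cannot describe that, and a region's preferred protocol could pass for a biological difference.

1. Extract the sample type, anticoagulant, processing delay, force, duration and residual platelet count from each paper.
2. Separate out the large effects first. Serum can have twice the S1P of plasma, so analyse it apart, and do likewise for platelet-rich plasma. Give EDTA plasma its own group.
3. Put all citrate means on the same footing for the 10% dilution, taking care not to correct any twice.
4. Group the remaining papers by protocol. Moderate spins do not read lowest in every lab, so ask authors for platelet counts before treating those samples as platelet-poor.
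5. To link two protocols, reproduce both on split fresh blood from several healthy donors, and measure platelets and S1P. If your moderate spin leaves many platelets, re-spin the separated plasma at 15,000 g for 10 minutes before freezing and compare again. Treat the re-spun plasma as a separate preparation.
6. Calculate factor = exp(mean(ln(target/source))), where target and source are each donor's readings under the two protocols. Multiply the source protocol's published means by it, whichever side of 1 it falls on.

Where you cannot reproduce a paper's preparation, leave its mean unconverted. Drop the linear g-force term, and estimate regional differences only among samples that were prepared alike or linked by your paired measurements.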